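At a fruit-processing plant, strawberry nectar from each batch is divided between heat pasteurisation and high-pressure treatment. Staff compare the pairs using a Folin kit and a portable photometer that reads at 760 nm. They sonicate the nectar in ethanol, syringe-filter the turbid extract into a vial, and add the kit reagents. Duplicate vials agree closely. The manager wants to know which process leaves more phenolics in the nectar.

A quick comparison of these readings could credit one process with preserving more phenolics when it merely leaves more of them dissolved. The readings cover only what passed through the filter.

**Question 1. Why do pairing and close duplicates fail to protect the conclusion?**

Sonication in ethanol can leave reactive material on the pulp, which the staff discard before adding reagent. Folin values can come out roughly a fifth to a third too low relative to reacting the whole extract. The two processes may leave different shares on the pulp, so the loss need not cancel within a pair. Duplicates simply repeat the same loss. Substituting a fast centrifuge spin would also remove the pulp too early.

**Question 2. What procedure should the staff follow?**

They should develop the colour first and filter last. After sonicating one volume of nectar with four of ethanol for 30 minutes, they should shake up the solids before every dilution or transfer. The turbid aliquot then goes through the kit's complete reaction, with starts spaced so that all vials develop for equally long. Each mixture is filtered through 0.22 μm Nylon 66 into a clean vial and read straight away.

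Gallic acid standards and reagent blanks follow the same route. The result in gallic acid equivalents is (blank-corrected absorbance − intercept)/slope, multiplied by the overall dilution factor.

**Question 3. What should they verify before reporting?**

The size of the effect is not established for strawberry nectar. They should assay split extracts from both processes in both orders and calculate 100 × (1 − early-filtered result/late-filtered result). Early filtration is acceptable if this percentage is negligible for both.

They should also test whether filtering removes colour from reacted standards, measure a filtered sample blank without colour reagent, and confirm agreement between two dilutions. Finally, the report should explain that strawberry ascorbate contributes to the Folin response.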